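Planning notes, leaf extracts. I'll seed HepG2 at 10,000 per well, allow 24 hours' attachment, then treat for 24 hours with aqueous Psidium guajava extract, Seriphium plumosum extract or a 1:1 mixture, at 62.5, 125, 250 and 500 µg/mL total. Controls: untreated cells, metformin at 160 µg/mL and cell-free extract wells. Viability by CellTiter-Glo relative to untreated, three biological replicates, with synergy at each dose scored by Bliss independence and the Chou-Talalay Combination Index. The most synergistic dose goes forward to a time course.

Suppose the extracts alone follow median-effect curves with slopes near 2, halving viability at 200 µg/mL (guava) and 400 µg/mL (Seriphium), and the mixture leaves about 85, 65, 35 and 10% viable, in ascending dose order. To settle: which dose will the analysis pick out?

I'll start with what reaches the cells. Each extract supplies half the total dose, so 31.25, 62.5, 125 and 250 µg/mL. On the stated curves, guava alone leaves about 98, 91, 72 and 39% viable, and Seriphium leaves 99, 98, 91 and 72%.

From there, surviving cells supply ATP, lysis releases it and luciferase turns it into light. Could signal go missing? Residual tannins could inhibit the enzyme or absorb light, which cell-free wells without ATP would barely reveal. The single-extract curves already include much of any such loss, so I doubt it creates the whole interaction, but an ATP spike into those wells would check.

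My larger concern is the last step, where the two models may rank the same readings differently. Bliss multiplies the surviving fractions, predicting about 97, 89, 66 and 28%. The observed values fall below these by 12, 24, 31 and 18 percentage points, peaking at 250 µg/mL.

Chou-Talalay instead asks how much dose was saved. An additive mixture would halve viability at 267 µg/mL and would need about 112, 196, 363 and 800 µg/mL to produce the observed effects. Dividing the actual doses by these gives indices of 0.56, 0.64, 0.69 and 0.63. So the Bliss winner has the weakest synergy by this measure. The lowest dose's lead is fragile, though, since 88% viability instead of 85% would raise its index to about 0.63.

I therefore expect no single winner. Both methods find synergy throughout, but Bliss excess picks 250 µg/mL and the Combination Index narrowly picks 62.5 µg/mL. I'd fix the deciding criterion beforehand. For a time course I'd choose 250 µg/mL, alongside each extract at 125 µg/mL, because it gives the largest excess effect with room to move either way. I'd add 62.5 µg/mL if dose sparing is the aim.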